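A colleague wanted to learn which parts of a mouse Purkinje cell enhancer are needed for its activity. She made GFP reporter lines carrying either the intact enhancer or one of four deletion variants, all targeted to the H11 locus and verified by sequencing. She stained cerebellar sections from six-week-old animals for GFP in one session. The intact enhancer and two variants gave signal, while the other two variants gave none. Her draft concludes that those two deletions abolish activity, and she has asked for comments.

The conclusion assumes that the two dark lines still have normal Purkinje cells, which a GFP stain cannot show. If the cells were lost or changed identity in those lines, a working enhancer could give the same empty image. The common locus, sequencing and positive lines control for other problems, but none examines the cells in the affected mice. The draft needs the following work.

1. Co-stain the dark lines for GFP and calbindin, a Purkinje cell marker independent of the transgene. This is the essential addition. Use primary antibodies from different species and spectrally separate secondaries, and process several age-matched mice per line beside the intact-enhancer line.

2. Locate the Purkinje layer between the molecular and granular layers. Image matching lobules through the section depth and score both channels in each mouse, using controls to define normal cell density and marker intensity.

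3. Call a variant active if calbindin-positive Purkinje cells contain GFP. Normal calbindin without GFP supports no detectable activity at six weeks. If both signals are missing, the line is inconclusive and cannot show that the deleted segment is required.

4. For any double negative, check calbindin in another region of the same brain, such as the hippocampus, and restain if it is absent everywhere. Otherwise, follow up with a second marker, a nuclear stain, cerebellar morphology and an independently derived line. Missing calbindin alone proves neither that the cells died nor that the construct was responsible.

5. Report active, inactive and inconclusive variants separately, with animal counts. Any fraction of active variants should keep all four in its denominator.

6. Until then, write, "No GFP was detected in the Purkinje cell region; the presence of these cells was not assessed."

How often reporter lines lose their target cells is poorly known, so she should check these two directly.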